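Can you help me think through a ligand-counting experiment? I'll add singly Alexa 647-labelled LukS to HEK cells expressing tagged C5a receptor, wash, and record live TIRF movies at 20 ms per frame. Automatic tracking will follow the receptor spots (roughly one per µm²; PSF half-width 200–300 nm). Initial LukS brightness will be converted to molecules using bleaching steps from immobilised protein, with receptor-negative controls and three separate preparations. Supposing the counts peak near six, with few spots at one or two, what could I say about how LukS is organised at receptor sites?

My first question is whether six could just be unrelated small complexes sharing a blur. With a merging radius of 200–300 nm, each spot covers roughly 0.13–0.28 µm². At one spot per µm², the chance of a neighbour within that area is about 12–25%. That would add a bright tail, but most monomers or dimers would remain alone. Even if I scatter six independent molecules per µm², I get only one or two per resolution area on average. A peak at six would need several times more crowding, giving a nearly continuous haze instead of trackable spots. Chance overlap therefore can't reasonably explain it, especially if spots keep their brightness as they move.

Next I wonder whether the ones and twos are simply invisible. Single Alexa 647 molecules are normally detectable in TIRF at 20 ms, and resolving bleaching steps under the same settings would support that. Tracking the receptor also means that a spot needn't be bright in LukS to be found. Very faint receptor spots could be missed, so my conclusion applies to the tracked population.

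Then there is the conversion from brightness. Dye on glass may be somewhat brighter or dimmer than dye at the membrane, plausibly by tens of percent. To turn dimers into apparent sixes, I would need a threefold error in the unhelpful direction. Unlabelled protein, early bleaching, quenching and dissociation during washing would all tend to make me undercount.

So, with the receptor-negative cells dark, I would conclude that LukS binds in a receptor-dependent way and sits in real clusters, typically of about six molecules, at receptor sites in these cells. I would report that as an approximate occupancy with its full distribution. It wouldn't establish a defined hexamer or a pore, or tell me whether LukS gathers the receptors or binds ones already clustered.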